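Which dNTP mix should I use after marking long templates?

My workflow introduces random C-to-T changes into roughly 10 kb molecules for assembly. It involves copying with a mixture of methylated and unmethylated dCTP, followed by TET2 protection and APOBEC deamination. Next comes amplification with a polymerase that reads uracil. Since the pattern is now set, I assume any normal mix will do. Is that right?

Normal mix would keep the pattern, but you might get hardly any full-length DNA. Use 5-methyl-dCTP in both the initial copying and the post-conversion PCR, where it can turn a failed reaction into an efficient one. It base-pairs just as C does.

Split the usual 200 µM dCTP evenly between dCTP and 5-methyl-dCTP, leaving each remaining nucleotide at 200 µM. Don't count on cooler extension as a substitute. The mechanism is unknown and the evidence is limited, so check on a gel with and without the additive.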